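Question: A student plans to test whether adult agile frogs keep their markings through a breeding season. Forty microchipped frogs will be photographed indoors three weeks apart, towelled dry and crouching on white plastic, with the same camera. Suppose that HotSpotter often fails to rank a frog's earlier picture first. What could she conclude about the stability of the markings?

Model answer: She could conclude little, since she is treating a change in a picture as a change in its subject. Any photograph of a shiny, textured object records illumination and pose along with colour, and software can use all of them as features. On these frogs, the shadows of bumps and muscles shift between sittings, and each crouch hides different parts of the legs. Perfectly stable markings could therefore be reported as changeable.

She should photograph the frogs submerged, to suppress shine and shadow, and restrained, to display the same markings each time. After rinsing a frog, a helper holds it briefly by the ankles under shallow, clean water in an unpatterned dish, easing the legs back short of full extension. She shoots from directly above, in shade and without flash. Any pairs that still fail need examining by eye before she attributes them to pigment change.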